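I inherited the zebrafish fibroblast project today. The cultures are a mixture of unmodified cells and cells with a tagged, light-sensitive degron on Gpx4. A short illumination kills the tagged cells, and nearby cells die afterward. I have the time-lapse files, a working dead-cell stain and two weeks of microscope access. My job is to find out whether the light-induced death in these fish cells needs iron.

What stands out is how abruptly death is triggered. Deferoxamine often works against slow, drug-induced ferroptosis, but it crosses membranes badly. Here it could protect the bystanders while the tagged cells die as usual, probably using iron already inside them. Several hours of loading would not reliably change that. I need a chelator that gets in, so 2,2′-bipyridyl will be my deciding test.

First I'll dissolve 15.6 mg in 1 mL of DMSO to make 100 mM. A thousandfold dilution gives 100 µM, and my matching control is 0.1% DMSO. I'll watch treated cultures without activating light to learn what they tolerate, then cut the dose or recording time if necessary.

On imaging day I'll add it 30–60 minutes early, which is only a starting guess, and keep it in the medium. Another dish gets 100 µM deferoxamine to ask whether spread requires external iron. A further dish gets 3–5 µM ferrostatin-1, because bipyridyl binds other metals and I want independent support for ferroptosis. That must also go in before the light, or I may save only bystanders.

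I must map the tagged cells before illuminating, as their fluorescence will vanish. I also need to confirm that Gpx4 still disappears under chelation, and to illuminate a construct without the degron to measure light damage.

Afterward I'll plot percent dead over time for tagged cells and bystanders separately, then compare areas under the curves with vehicle. Combining them could disguise blocked spread as partial protection. If bipyridyl saves the tagged cells, I have support for iron dependence regardless of deferoxamine.

I shouldn't assume fish cells will follow this pattern. The evidence is slim, other labs' experience varies, and the iron's location is only inferred. My side-by-side dishes will be the check.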